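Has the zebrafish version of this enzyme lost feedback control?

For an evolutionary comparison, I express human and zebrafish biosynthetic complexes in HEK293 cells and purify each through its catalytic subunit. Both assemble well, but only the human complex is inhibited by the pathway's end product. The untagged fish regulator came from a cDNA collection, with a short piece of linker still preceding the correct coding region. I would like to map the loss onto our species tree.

Top answer: You could end up reporting a cloning artifact as evolution. The linker may favor initiation at an early internal methionine, making mostly a shortened regulator that binds its enzyme but ignores feedback. Look for such a methionine, reclone without the linker, and keep residue two native. Build a deliberately shortened version too, then compare gel mobility at 1–2 kDa resolution and inhibition curves, including enzyme alone. Linkers are often harmless, but trust the species difference only when a demonstrably full-length fish regulator, running above the deletion, still fails to respond.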